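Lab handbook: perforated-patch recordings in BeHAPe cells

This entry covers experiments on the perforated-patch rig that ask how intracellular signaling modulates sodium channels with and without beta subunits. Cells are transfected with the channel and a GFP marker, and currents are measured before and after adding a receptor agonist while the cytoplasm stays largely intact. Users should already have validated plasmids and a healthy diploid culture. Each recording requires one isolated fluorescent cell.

1. Prepare conditioned medium over a week beforehand, because fresh medium promotes blebs that prevent the tight seal perforated patch needs. Keep a culture in IMDM with 10% serum for one week past confluence, filter its medium at 0.22 µm and store at 4°C.
2. Lift cells with Versene 24 hours after transfection. Wash and resuspend in conditioned medium to avoid exposure to fresh medium.
3. Strain at once through 10 µm nylon mesh and pipette as little as possible. Shear also causes blebbing, so our HEK293 trituration is unsuitable. Ordinary 40 µm strainers pass clumps.
4. Plate thinly in conditioned medium in several 35 mm plastic dishes for 12–16 hours, so that isolated cells can attach.
5. Start a timer when a dish enters bath solution, since morphology holds for only about 30 minutes. Sealing, perforation and agonist application all count.
6. Patch only smooth cells, because these precautions do not eliminate blebs. They rest on qualitative whole-cell observations, so check in a trial dish that perforation leaves enough time to record.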